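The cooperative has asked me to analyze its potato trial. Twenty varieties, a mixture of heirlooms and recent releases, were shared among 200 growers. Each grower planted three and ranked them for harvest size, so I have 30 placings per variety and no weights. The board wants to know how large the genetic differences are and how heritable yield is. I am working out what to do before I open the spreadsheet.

My first question is whether 30 replicates are enough. They generally are if genetic SD is less than twice residual SD. Above that I may need more than 100, and heirlooms against modern releases could be far apart. Varieties that seldom lose, or seldom win, get very uncertain estimates. Weighting then effectively cuts off both ends of the distribution and pulls the genetic SD down, even with the order right.

First, I'll fit a Thurstonian model with normal errors, residual variance one and a reference variety at zero. That gives means m in residual SD units. Plackett-Luce estimates would need rescaling by a factor that varies with conditions.

Second, I'll invert the observed information matrix for covariances. I'll turn these into quasi-variances q, which hardly depend on the reference, by minimizing the sum over pairs of [log(qi + qj) − log Var(mi − mj)]².

Third comes the check that matters most. I'll plot q against m and list anything always ranked first or last, since it has no finite estimate. Some U shape is expected. Exploding ends signal underestimation, whatever the optimizer says. Removing those varieties would shrink the spread too, so they stay.

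Fourth, I'll fit mj = intercept + gj + ej by REML, with random g and weights 1/q. The square root of the variance of g is my genetic SD.

Fifth, I'll calculate Cullis heritability as 1 − v/(2 × genetic variance), where v is the mean prediction error variance of pairwise variety differences. It will probably be lower than weighed harvests would give. Anything under about 0.25 is unreliable and may be overstated.

Finally, I'll simulate our allocation, reduce the values to ranks and rerun both stages, recording bias and failed fits. The replication guides rest on single-environment simulations of a normal trait, so I want my own check. I must include true SDs above my estimate, or a low estimate could falsely reassure me. If the checks look bad, the board gets only the order until we add growers.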